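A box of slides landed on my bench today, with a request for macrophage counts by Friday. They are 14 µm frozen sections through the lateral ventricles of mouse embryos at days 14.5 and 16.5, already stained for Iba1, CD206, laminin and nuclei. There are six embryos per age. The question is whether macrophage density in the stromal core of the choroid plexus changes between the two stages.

Embryonic ventricles and frozen sections make me pause over where the cells sit. Macrophages on the fluid side of the ventricular lining can be shed or shifted during processing. If those were my target, I would ask for new brains, cut thick slices, and coat each again in agarose ahead of the antibodies.

But I have been asked about the stroma. Those cells lie beneath the epithelium, packed among vessels and connective tissue, so they already have support. I can use these slides as they are.

I will mask the labels, choose comparable levels through the plexus, and collect confocal stacks, skipping torn or folded sections. Laminin will show me the epithelial basement membrane, and I will draw my region inside it. I will count Iba1-positive cells by their nuclei with one consistent rule, record CD206 alongside, and divide by the stromal volume sampled. Anything resting on the outside of the epithelium falls beyond my region.

Each embryo will contribute one value to the age comparison, with its litter noted. I can start imaging this afternoon.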